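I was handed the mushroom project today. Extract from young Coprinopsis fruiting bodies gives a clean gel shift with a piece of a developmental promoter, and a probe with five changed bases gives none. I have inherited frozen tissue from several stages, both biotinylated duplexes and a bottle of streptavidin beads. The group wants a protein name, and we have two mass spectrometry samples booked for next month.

My first thought is one tube of each bead type, followed by subtracting the lists. But both would be full of proteins that like any DNA, and some of my factor would probably settle on the mutant beads. I could end up striking out the very name I need.

What I want is less junk in both tubes and almost no factor available to the control. I can get both by binding twice. **My experimental half will see mutant beads, and its supernatant will go onto fresh wild-type beads. My control half will see wild-type beads, and its supernatant will go onto fresh mutant beads.** That means four bead portions with matched DNA loading.

First I'll find the most active stage and prefractionate that extract, so nonspecific binders don't crowd the DNA. I'll bring it to gel-shift salt and try poly(dI-dC) around 15 µg/mL, lowering it if the fraction is fairly pure. Then I'll split it evenly and allow about an hour in the cold per round.

There is little evidence that this carries over between factors, so I'll run gel shifts throughout. The first mutant supernatant should keep the band, and the first wild-type supernatant should mostly lose it. If depletion is weak, I'll add beads or repeat that round for both halves. If mutant beads take much of the activity, or it dies over two incubations, I need another approach.

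I'll wash the second beads identically and collect salt steps through 1 M KCl. Only the wild-type side should be active. Its best fraction and the same control step will be my two samples.

I still expect plenty of background, so I'll sort enriched hits by spectra and distinct peptides, keeping those without obvious DNA-binding domains. This could be a complex, so I'll test translated candidates in mixtures as well as alone. Before reporting a name, I want the native mobility, the same competition pattern and an antibody supershift of the extract's band.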